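Preparing a sample does not stop its components from acting on one another. Single ribosomes purified from certain bacteria can include many pairs by the time they are imaged, probably because a pairing protein carried along with them recruits partners after separation.

Similarly, phosphate-free troponin, soaked overnight into heart muscle with ATP, can leave the tissue more phosphorylated than expected, probably through retained enzymes. In each case, what went in is a poor guide to what is measured.

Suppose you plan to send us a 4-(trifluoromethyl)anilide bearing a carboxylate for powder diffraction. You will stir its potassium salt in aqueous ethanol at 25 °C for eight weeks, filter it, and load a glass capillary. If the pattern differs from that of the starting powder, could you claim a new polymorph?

A long slurry gives chemistry time to proceed alongside recrystallisation. As with those proteins, your salt stays with a possible reaction partner, here water. A reaction product would also give new peaks, so you could claim a new packing of a molecule that is no longer present.

A related urea carboxylate can have its aryl CF₃ converted to carboxylic acid over weeks in this solvent. The evidence is sparse, and your anilide may behave differently. Keep the filtrate, and submit it with washed and original solids for accurate mass measurement, looking for a loss of 23.998 Da. Powder data may not distinguish the groups, so bring a single crystal if possible. We will test for a planar carboxyl group before fitting any disordered CF₃.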